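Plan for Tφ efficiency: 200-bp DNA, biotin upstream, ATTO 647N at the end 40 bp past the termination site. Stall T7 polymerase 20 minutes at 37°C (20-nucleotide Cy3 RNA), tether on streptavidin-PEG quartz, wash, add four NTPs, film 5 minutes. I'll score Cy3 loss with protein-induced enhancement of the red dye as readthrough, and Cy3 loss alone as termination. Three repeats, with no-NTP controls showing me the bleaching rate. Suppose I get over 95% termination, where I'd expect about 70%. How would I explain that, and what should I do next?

Protein-induced enhancement works with cyanines such as Cy3 and Cy5 because a nearby protein hinders the photoisomerization that otherwise dissipates their excitation energy. ATTO 647N is rigid, lacks that pathway and should show little or no brightening when the polymerase arrives. A readthrough complex will therefore run off the end and release its Cy3 RNA with no red signal, which I would score as termination.

That is the likely explanation for a figure above 95%. Stalling, labelling and tethering could shift the true efficiency somewhat, but the stall is upstream of the terminator and the polymerase resumes normal elongation, so they are unlikely to abolish a 30% readthrough. The no-NTP controls measure bleaching and cannot reveal a reporter that fails to respond.

Next I will replace ATTO 647N with Cy5 and run a template without the terminator, on which nearly every active complex should give enhancement. I will also compare terminated and runoff RNA on a denaturing gel under matching conditions. I expect the efficiency to fall back towards 70%.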